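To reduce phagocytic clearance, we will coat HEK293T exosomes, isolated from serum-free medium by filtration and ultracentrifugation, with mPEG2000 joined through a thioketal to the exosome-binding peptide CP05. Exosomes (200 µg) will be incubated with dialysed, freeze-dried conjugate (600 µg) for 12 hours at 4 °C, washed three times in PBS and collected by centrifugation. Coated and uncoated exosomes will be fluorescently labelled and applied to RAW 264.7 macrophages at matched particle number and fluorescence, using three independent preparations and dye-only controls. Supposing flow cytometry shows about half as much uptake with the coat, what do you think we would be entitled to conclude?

You would be entitled to conclude that the coating roughly halves exosome uptake by RAW 264.7 macrophages under these culture conditions, provided the difference is consistent across the three preparations. Shielding by PEG is the natural explanation.

CP05 binds CD63 on the exosome surface, anchoring a hydrated polymer layer that hinders protein adsorption and contact with macrophage receptors. A twofold reduction is a reasonable size for that effect. Matching both particle number and fluorescence means that the cells are not simply receiving fewer or dimmer vesicles, while the dye-only controls check for signal from free dye or dye aggregates.

Could the extra handling instead have damaged the coated exosomes or stripped the proteins that macrophages recognise? To explain the result, it would have to remove much of their recognisable surface while leaving countable particles of similar brightness. That is unlikely here. Attachment is by peptide binding at 4 °C, the conjugate has been dialysed, and the washes use PBS, with no detergent, protease or sonication. These conditions do not extract integral membrane proteins or lipids, and both groups have already been through ultracentrifugation. Further pelleting mainly loses material, which the dose matching corrects, or causes some aggregation, which would tend to increase macrophage uptake. Handling damage is therefore a poor explanation for a halving.

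The finding applies to a macrophage cell line, so it supports your aim of reducing phagocytic clearance without yet measuring circulation time in an animal. A fair statement would be that coating with mPEG2000–thioketal–CP05 reduced macrophage uptake of HEK293T exosomes by about 50% in vitro.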